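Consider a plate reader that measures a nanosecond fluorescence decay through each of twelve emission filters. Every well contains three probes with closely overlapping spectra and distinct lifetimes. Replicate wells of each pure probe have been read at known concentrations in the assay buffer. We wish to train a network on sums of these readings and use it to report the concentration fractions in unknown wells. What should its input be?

Photons from independent probes add. If probe k has fraction f_k, brightness per concentration b_k(λ) and lifetime τ_k, then, neglecting the instrument response, the signal is proportional to

M(λ,t) = Σ f_k b_k(λ) exp(−t/τ_k).

A real well departs slightly from this sum, for example through reabsorption. Represent the departure by a factor g(λ), giving g(λ)M(λ,t).

Dividing the whole reading by one number leaves the shape of g in place. Because the probes' spectra are so alike, a slight tilt in g can resemble a large change in fractions. A network that has learned spectral shape will then be badly biased. Synthetic validation cannot expose this, since g = 1 in every sum.

Now divide each channel by its own initial height, g(λ)M(λ,0):

X(λ,t) = Σ f_k b_k(λ) exp(−t/τ_k) / Σ f_k b_k(λ).

The factor g cancels, while the fractions remain encoded in the decay. However, a peak of N photons has relative noise of about 1/√N, so dim channels must go.

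The procedure follows from these expressions. Subtract background, crop from each peak, and divide exposure-matched references by concentration to obtain P_k. Generate Σ f_k P_k across all compositions using varied replicates. Summation must precede channel scaling, which would otherwise erase the b_k and corrupt the labels. Choose one mask excluding weak filters whose fitted lifetimes scatter widely among replicates. Divide every retained decay by its peak height, smoothing the heights with a polynomial if they vary smoothly across filters. Flatten the result for the network, and process measured wells identically.

This cancellation does not cover changes in an individual probe's brightness or lifetime, so the buffers must match. It also sacrifices spectral information worth keeping when colors differ clearly or lifetimes are close. Experimental support remains slim. Evaluate both scalings on known wells, look for lost components, overlay real and synthetic spectra and lifetimes, and cross-check with brightness-corrected phasors.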